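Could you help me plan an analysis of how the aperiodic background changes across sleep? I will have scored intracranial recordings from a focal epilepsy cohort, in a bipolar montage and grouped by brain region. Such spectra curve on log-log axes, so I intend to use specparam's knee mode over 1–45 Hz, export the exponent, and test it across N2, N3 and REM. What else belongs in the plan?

Make knee frequency your outcome. The exponent from that fit hardly changes among the three sleep stages, so testing it alone could persuade you that the background stays constant.

First, fit each spectrum with log10 P(f) = b − log10(k + f^χ), and convert the knee parameter to hertz with k^(1/χ). Expect N3 to lie clearly below the other two stages, but do not count on a gap between N2 and REM.

Second, refit in fixed mode, which sets k to zero. This exponent separates all three stages, and would serve about as well if you only wanted to classify them.

Third, compare the models within each stage using BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, MSE is mean squared error, and p is three per peak plus two for fixed or three for knee. Where fixed scores lower, use its exponent.

Otherwise, fit lines well below and above the bend. Plateaus and matching upper slopes justify reporting a knee shift. Without them, give both slopes and present the knee descriptively. Finish by tabulating knee frequency and both exponents for every stage.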